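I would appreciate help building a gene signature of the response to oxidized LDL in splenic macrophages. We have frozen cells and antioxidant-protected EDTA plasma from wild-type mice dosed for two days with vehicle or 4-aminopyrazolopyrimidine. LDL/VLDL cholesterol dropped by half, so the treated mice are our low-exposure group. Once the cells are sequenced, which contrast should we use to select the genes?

Ordinarily you would contrast drug with vehicle, but both groups may have had equal exposure. Total oxidized LDL approximates LDL concentration times oxidation per unit, which can nearly double after this drug: 0.5 × 2 = 1. Your signature could merely describe other drug effects.

Evidence for this is sparse, so check before sequencing. Measure oxidized phospholipids with E06 antibody in equal plasma volumes, requiring a fall per mL beyond assay and control variability. Failing that, lower oxidation too by using Nox2-deficient mice, verify depletion, and contrast treatments within genotype.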